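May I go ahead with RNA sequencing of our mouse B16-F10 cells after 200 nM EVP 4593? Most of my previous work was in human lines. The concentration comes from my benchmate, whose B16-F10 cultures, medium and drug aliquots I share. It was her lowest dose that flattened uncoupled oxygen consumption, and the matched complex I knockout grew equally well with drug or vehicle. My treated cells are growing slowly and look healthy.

A hasty verdict would reject this as a borrowed dose and send you back to repeat finished work. Borrowing causes trouble when the model changes, as from human to mouse cells, because the same concentration may then leave complex I partly active. Your benchmate established full blockade in the very cells and conditions you use, and her knockout result supports specificity. Go ahead at 200 nM, with matched vehicle controls and independent biological replicates harvested at the same time point. Slow growth in healthy-looking cells is consistent with the intended effect.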